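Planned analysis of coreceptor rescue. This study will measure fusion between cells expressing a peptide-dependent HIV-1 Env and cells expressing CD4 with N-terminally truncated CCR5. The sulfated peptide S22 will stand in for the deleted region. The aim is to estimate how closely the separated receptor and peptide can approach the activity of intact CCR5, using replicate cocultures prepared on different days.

The primary condition will receive 200 μM S22 as the cells are combined. Peptide will remain for 2 h at 27°C and a further 2 h at 37°C.

Addition will not be postponed until the cells have paired. In at least one Env's case, exposure throughout the hold brings fusion close to the intact-receptor level, severalfold above direct 37°C coculture, while exposure for only the last 30 minutes brings essentially no such gain. Either shortcut could therefore understate what the peptide can do.

As the benefit may vary with Env and receptor density, a comparison arm will go directly to 37°C at the same dose. Both arms will have no-peptide and intact-CCR5 wells. For each day and arm, we will calculate:

Rescue = (truncated with S22 − truncated without S22) / (intact − no-Env background).

Values obtained with the hold will describe rescue under that schedule, rather than efficiency at body temperature. We will retain the hold for the main estimate if it clearly increases peptide-dependent fusion across days, and use the direct arm if it does not.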